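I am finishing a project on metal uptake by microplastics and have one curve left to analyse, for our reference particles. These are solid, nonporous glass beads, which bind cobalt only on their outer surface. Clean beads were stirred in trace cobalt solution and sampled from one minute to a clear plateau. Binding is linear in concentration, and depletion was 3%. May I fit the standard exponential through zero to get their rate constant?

Yes. That fit overestimates the constant when solute rushes into a polymer while diffusion layers are still forming inside it. Your beads bind cobalt only at the surface, so there is no such internal transient to allow for.

Fit q = qe[1 − exp(−kt)] by nonlinear regression, with q as cobalt bound per mass of beads. Start qe at the plateau and k at 0.693 divided by the time to half that level. Give the residuals their routine inspection, then report k and qe with confidence intervals.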